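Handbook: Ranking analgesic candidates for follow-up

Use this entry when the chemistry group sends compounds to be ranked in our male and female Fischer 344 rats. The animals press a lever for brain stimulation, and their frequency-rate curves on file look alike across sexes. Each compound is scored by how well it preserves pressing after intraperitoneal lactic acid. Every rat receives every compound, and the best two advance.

1. Before ranking, pilot ascending acid concentrations within each sex, because equal baselines can hide threefold differences in sensitivity.
2. Match partial reductions in maximal rate, since milder challenges flatter weak compounds. Expect about 1.8% for females and 5.4% for males, at 1 ml/kg.
3. Avoid 5.4% in females. Limited evidence suggests it can nearly abolish pressing, with recovery incomplete two weeks later.
4. Require original baselines before retesting, so lingering depression cannot distort scores.
5. Rank within sex, because concentrations now differ.

Findings vary between laboratories, so verify these values in your pilot.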